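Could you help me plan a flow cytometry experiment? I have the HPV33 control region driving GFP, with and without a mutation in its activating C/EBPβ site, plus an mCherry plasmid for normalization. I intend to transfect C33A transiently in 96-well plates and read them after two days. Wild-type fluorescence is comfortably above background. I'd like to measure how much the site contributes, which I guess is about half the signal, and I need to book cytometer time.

Settle the host before booking, because it matters most. In C33A, your mutant will probably resemble wild type, although such mutations can lower activity about fourfold in HeLa. Evidence is thin, particularly for HPV33 in keratinocytes and U2OS, and findings differ between laboratories, so use this plan to check your own cells.

1. Examine BRM and BRG1 by immunoblot or expression data. These SWI/SNF ATPases help C/EBPβ activate transcription, and C33A has little or none. That is a possible explanation, which only restoring them would test. Also compare C/EBPβ's activating LAP and inhibitory LIP isoforms, since higher LAP/LIP ratios may give larger effects.

2. Pilot both reporters in HeLa and C33A together, adding primary keratinocytes if available.

3. Include a known activating-site mutant, and measure your site's contribution where this control lowers fluorescence. Extra LAP can stimulate the promoter even in C33A, perhaps indirectly, and repressive sites can still work there. Neither demonstrates activation through your site.

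4. Titrate from 25 to 200 ng of reporter per well with mCherry plasmid fixed. Plot GFP/mCherry in transfected cells against dose, then divide the mutant's area under the curve by the wild type's within each cell type.

5. Book roughly n = 8(s/d)² + 2 independent experiments per cell type for 80% power at a two-sided 5% level. Here s is the pilot standard deviation of log2(mutant/wild type), and d is the log2 effect sought. If s were 0.5 and d were 1, you would need four. Where you expect no effect, set an equivalence margin beforehand and require the 90% confidence interval to fall inside it.

6. If C33A shows no difference, confirm that the mutation abolishes binding in vitro and that the same plasmids differ in responsive cells. Together, these show that the site's function depends on cell type. Restrict your conclusion to transient reporters.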